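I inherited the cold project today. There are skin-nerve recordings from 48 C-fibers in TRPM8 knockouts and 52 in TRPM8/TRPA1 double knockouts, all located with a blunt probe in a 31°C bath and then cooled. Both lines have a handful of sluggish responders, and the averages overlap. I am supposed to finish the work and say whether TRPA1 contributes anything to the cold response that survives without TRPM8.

What could these samples have missed? Zero sightings in n units leaves room for a frequency of about 3/n, so roughly 6% here. A rare, vigorous class could exist in one line only, and the averages would still match. Even fibers that respond to the probe could go unsampled.

So I need a second search, using cold, in both lines and wild types. I will raise the bath to 33–35°C, since 31°C may hide fibers with warm thresholds, and speed up the flow. For each filament with C-fiber activity and one to five mechanical fields, I will move a 1 cm³ ice cube just above the corium, never touching, and listen for prompt bursts. Each spot gets a ring, a single-unit check, rewarming, a 60-second ramp to about 7°C and a mechanical test.

I should budget at least 100 filaments per line and log the blanks too. Ice favors strong responders, so the responder percentage must come from probe-found units alone, including new ones at the warmer baseline. With so few hits likely, I will want equal effort and a TRPA1 antagonist test before believing any loss.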